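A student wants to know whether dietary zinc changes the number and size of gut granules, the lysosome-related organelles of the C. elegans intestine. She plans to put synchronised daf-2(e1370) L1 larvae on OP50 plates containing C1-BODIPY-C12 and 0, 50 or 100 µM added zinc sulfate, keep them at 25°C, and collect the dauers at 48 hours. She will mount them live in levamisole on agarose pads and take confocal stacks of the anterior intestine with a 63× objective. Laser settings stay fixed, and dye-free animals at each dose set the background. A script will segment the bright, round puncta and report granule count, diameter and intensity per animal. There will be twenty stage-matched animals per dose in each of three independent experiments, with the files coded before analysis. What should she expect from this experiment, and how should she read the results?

Bright, round puncta should be plentiful, but many are unlikely to be gut granules. C1-BODIPY-C12 is a fatty acid analogue, and although it reaches lysosome-related organelles in fed worms, it is also built into the neutral lipid of fat droplets. The daf-2 mutation at 25°C provides uniform dauers, but it also drives heavy fat storage. The intestine will therefore probably be crowded with labelled droplets that overlap gut granules in size and shape, and a script using brightness and roundness cannot separate them.

Zinc could plausibly alter fat storage, feeding or the bacterial food, and with them the amount of dye taken up before the dauers stop eating. A reproducible dose response might thus reflect lipid metabolism alone, while a real granule change could be lost among unchanged droplets. Dye-free animals correct for autofluorescence, but they cannot identify which compartment holds the dye. Coding and replication would leave this error intact.

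Other concerns are smaller. Sulfate at 100 µM adds little to what standard plates contain. Phosphate in the agar may reduce available zinc, which makes the doses nominal but should preserve their order. Levamisole contracts the body, although equally brief mounting should affect all groups similarly, and stage matching limits the influence of any developmental delay.

As planned, the results should be read only as changes in BODIPY-labelled structures, with no conclusion about gut granules. To answer her question, she should omit the dye and cross a granule membrane marker such as PGP-2::GFP into the daf-2 strain, using marker-free animals for background and segmenting the outlined vesicles. The doses, blinding and three independent experiments can stay. Zinc may well enlarge the granules or make them bilobed, though that is uncertain in dauers, so the script should accept non-round outlines. Count and diameter would then describe the intended organelle, while intensity would report only marker abundance.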